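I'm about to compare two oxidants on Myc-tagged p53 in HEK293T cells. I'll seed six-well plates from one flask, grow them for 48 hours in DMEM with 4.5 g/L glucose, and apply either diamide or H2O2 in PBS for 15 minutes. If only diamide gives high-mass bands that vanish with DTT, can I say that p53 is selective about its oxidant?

You would be crediting the protein with something that may belong to the cells' past. Material prepared in just one way carries that preparation into the assay, however clean the buffer. Rat visceral fat shows this well. It responds to angiotensin II in culture when taken from fed animals at midday, but appears deaf to it if they were fasted.

Your 48 hours in high glucose are the equivalent of the donor's meals, though in your case plenty is what silences the response. Such cells make p53 complexes with diamide and almost none with a peroxide bolus, even in PBS. The probable reason is NADPH-driven removal of disulfides. You would be claiming a selectivity that largely disappears in another medium.

Add plates that are both grown and treated in 1 g/L glucose DMEM, where the two oxidants give comparable signals. Try adapting them overnight and for several days, as the requirement is unknown. Run untreated, peroxide and 200 µM diamide wells in each medium, and state the glucose concentration with whatever you conclude.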